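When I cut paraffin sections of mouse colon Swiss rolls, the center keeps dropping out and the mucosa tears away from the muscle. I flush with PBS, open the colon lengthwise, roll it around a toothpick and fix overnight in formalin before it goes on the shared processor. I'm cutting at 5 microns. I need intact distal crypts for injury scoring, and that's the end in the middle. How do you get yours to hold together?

My best bet is that the center is underfixed and poorly infiltrated. A tight roll slows reagent access, leaving a soft core that drops out. Look at the block face: a soft, white or sunken center means poor processing, a visible hole means trapped air in the toothpick channel, and hard, gritty tissue means overdehydration.

For the next batch, roll loosely with the mucosa facing inward, handling only the edges, since stretching separates it from the muscle. Slide the roll off the toothpick, secure it with a fine pin, and fix for 24 hours at room temperature in 20 volumes of 10% neutral buffered formalin before moving to 70% ethanol. Ask which program the processor runs. Around 6 to 8 hours is a reasonable start, as rapid biopsy cycles can underprocess rolls and long cycles make mouse tissue brittle. At embedding, remove the pin, release bubbles under molten wax and tamp the center flat.

You can probably rescue your existing blocks. Re-embed those with holes, and give soft ones another hour or two in fresh wax, ideally under vacuum. If they stay mushy, take them back through xylene to absolute ethanol and reprocess. For brittle blocks, face them and soak on wet ice for 15 to 20 minutes.

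Five microns is fine. Cut slowly with a fresh blade, float at 40 to 42°C and collect promptly. If the layers only separate on the water, lower the bath a few degrees. Drain the slides upright and dry overnight at 37°C.

Since the distal crypts matter most, I'd also start rolling from the proximal end, putting the distal colon outside where it processes best. If rolls remain unreliable, fix the last 2 cm flat on filter paper and embed it on edge, using the same method across all groups.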